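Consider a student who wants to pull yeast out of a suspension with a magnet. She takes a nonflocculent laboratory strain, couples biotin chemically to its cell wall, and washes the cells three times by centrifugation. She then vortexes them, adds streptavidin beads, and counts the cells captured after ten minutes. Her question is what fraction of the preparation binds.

Should all that spinning worry us? It would if she were measuring the in-culture stickiness of a force-activated adhesin such as Als5p, where merely pelleting and resuspending raises binding. But look at what holds her cells to the beads. It is biotin and streptavidin, and handling does not switch that pair on. She should keep her washes, which remove free biotin that would block the beads. She divides captured cells by input cells, subtracts the fraction captured in an unlabeled control, and reports the answer.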